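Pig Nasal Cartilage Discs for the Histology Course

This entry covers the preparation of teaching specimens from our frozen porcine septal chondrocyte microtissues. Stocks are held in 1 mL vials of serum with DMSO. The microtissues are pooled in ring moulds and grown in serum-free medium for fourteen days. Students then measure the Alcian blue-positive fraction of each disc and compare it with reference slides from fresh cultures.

A rushed thaw could make these cells look like poor matrix producers. Direct serum-free dilution can kill surface cells, leaving lasting pale seams despite good overall viability.

1. Thaw at 37 °C and wash in 10 mL of warm DMSO-free medium containing 90% serum, to remove DMSO while protein stays high.
2. Soak in warm 50%, then 10% serum, for five minutes each, to soften the presumed oncotic shock.
3. Wash and resuspend serum-free, ready for fusion.
4. Compare surfaces with directly diluted and fresh samples by confocal live/dead imaging, because the evidence is preliminary.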